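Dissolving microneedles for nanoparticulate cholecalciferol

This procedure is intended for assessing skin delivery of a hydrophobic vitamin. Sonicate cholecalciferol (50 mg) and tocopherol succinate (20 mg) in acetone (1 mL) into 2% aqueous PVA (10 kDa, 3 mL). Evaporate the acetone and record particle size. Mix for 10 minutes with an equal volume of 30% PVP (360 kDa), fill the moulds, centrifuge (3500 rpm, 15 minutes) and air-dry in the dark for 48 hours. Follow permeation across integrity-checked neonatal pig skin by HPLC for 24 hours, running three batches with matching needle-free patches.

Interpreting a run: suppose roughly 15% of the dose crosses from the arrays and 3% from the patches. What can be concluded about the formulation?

Cholecalciferol is very lipophilic and tends to lodge in the stratum corneum. Needles that dissolve beneath this layer release dispersed particles into wetter tissue, so greater passage from the arrays is physically reasonable. Because the patches share the formulation and the skin is checked for integrity, the comparison isolates the contribution of the needles.

One concern is that the vitamin's poor water solubility could limit its entry into the receptor fluid. That would tend to cap the higher value and narrow the gap, so it cannot readily explain a fivefold advantage, although the absolute percentages depend on the receptor medium.

Another is loss of vitamin during sonication and 48 hours of air-drying. Darkness does not prevent oxidation, and tocopherol succinate offers little protection because its phenolic group is esterified. However, arrays and patches undergo the same processing, and the patches would have to retain only a fifth as much intact vitamin to account for the result. That is implausible, and assaying the finished units would establish the true dose.

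The supported conclusion is that casting this formulation as microneedles delivers about five times as much cholecalciferol across neonatal pig skin in 24 hours as applying it as a flat patch. Much of the remaining 85% probably lies in the baseplate and skin, which extraction of both would confirm. The run does not show that nanoparticles outperform another form of the vitamin or cross intact, and 15% is an in vitro permeation figure that cannot be taken as human bioavailability.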